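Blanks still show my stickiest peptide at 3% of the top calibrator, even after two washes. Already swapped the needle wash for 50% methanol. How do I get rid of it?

The peptide is most likely sticking to the column or injection valve, and your needle wash may reach neither. Also, 50% methanol is fairly weak for a hydrophobic peptide.

To locate it, run the top calibrator with a second full gradient in the same method, without injecting or switching the valve, then inject a fresh blank. A peak in the second gradient implicates the column or trap, while a jump in the blank points to the autosampler.

1. If it's the column or trap, add three rapid cycles between 5% and 90% acetonitrile, holding each for two or three column volumes. Cycling usually clears peptides better than one long organic hold. If it persists, inject a plug of 50% trifluoroethanol with the flow diverted from the source, or replace the trap or guard.

2. If it's the autosampler, try equal parts acetonitrile, isopropanol, methanol and water with 0.1% formic acid. Wash the needle inside and out, along with the loop, and finish with weak wash to protect your early peaks. If that barely helps, inspect the rotor seal and needle seat, since worn surfaces trap sample.

3. If the signal stays constant over successive blanks, suspect the blank itself. Make it from fresh solvent and use a separate vial for each injection, because repeated needle visits contaminate it.

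The usual target is a blank below 20% of your lowest calibrator's response. At 3% carryover, that allows only about a sevenfold range, so you need a substantial drop.

If you can't get there, lower the top calibrator for this peptide, dilute high samples into range, and run from low to high where possible. Put blanks after high samples and reinject any low sample that follows one. For a lasting fix to column carryover, try a less retentive phase such as C8. Avoid subtracting the blank, because carryover depends on the preceding injection.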